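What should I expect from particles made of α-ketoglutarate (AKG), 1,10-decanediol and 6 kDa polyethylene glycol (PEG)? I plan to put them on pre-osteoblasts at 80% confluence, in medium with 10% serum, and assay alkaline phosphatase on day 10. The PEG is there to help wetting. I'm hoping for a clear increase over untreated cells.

List what your particle turns into as it degrades. Cells respond to that entire mixture, and blending in a benign ingredient doesn't remove a troublesome one.

Yours still yields decanediol alongside AKG, and pre-osteoblasts readily engulf AKG polyester particles. Expect less alkaline phosphatase than in untreated cells, with diol toxicity a probable contributor. PEG lessens the drop but doesn't reverse it, so you might wrongly decide that AKG inhibits bone formation.

The change that reverses it is using the better tolerated 1,8-octanediol, even if decanediol promises slower release. Melt equal masses of AKG, octanediol and your PEG at 120 °C under vacuum for 36 hours, then precipitate from methanol into water. Check PEG content by the proton NMR peak near 3.65 ppm. About 13% by weight strengthens the osteogenic effect, whereas too much makes the polymer dissolve in water.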